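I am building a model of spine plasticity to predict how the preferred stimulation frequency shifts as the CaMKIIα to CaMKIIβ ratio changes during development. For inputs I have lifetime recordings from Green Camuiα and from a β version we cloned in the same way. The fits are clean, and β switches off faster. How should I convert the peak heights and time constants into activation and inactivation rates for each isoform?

Establish that the β sensor assembles before converting anything. Fluorophores at both ends leave α holoenzymes intact, yet seem to compromise β. Since phosphorylation by adjacent subunits slows switching off, a rate taken as 1/τ might encode tag damage. Your model would then predict that β-rich spines need faster stimulation, however clean the fits were.

1. Size each sensor from HEK293 lysate on Superose 6, following GFP fluorescence. Use the same isoform with one tag as the reference, and compare holoenzyme and late peak areas. Check for cleavage by denaturing gel.
2. Record the autophosphorylation mutants, α T286A and β T287A. Each should decay faster than its parent.
3. If smaller species are abundant, move the tags, revise the linkers or supply untagged subunits. Size and image again, and fit your rates to those recordings.
4. Calibrate amplitudes before treating them as active fractions, because signal size also depends on the fluorophores.

The neuronal consequence of the β defect is inferred from lysate, so a real kinetic difference remains possible. While you wait, run the model with both equal and measured rates, and mark any prediction that changes as provisional.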